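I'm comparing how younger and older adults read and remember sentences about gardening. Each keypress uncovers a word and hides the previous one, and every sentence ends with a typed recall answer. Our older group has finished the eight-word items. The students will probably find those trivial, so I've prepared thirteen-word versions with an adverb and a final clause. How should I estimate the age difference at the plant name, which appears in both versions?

Give both ages sentences of the same total length. Either run the students on your eight-word items or collect both ages on the thirteen-word set, keeping probes, fillers and trial counts constant.

Longer sentences can take about a quarter off reading times for the very same words, including those ahead of the additions. Extra memory demands need not make people linger. Your proposed design could therefore exaggerate the students' speed advantage, and no regression can separate age from length when they coincide completely.

If you can recruit both ages afresh, randomize length within each. On shared words, fit:

log(RT) ~ age * length + length * trial + (1 | participant) + (1 | item).

Center age group, standardize trial, set short to −0.5 and long to +0.5, and include supported random slopes. Convert the length coefficient b to a percentage with 100 × (exp(b) − 1). Avoid residualizing by participant, as this removes group differences. Repeat without the original last word and the word following the adverb.

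Evidence for the size of the speedup is limited, so inspect the age-by-length interaction before assuming that both ages respond alike.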